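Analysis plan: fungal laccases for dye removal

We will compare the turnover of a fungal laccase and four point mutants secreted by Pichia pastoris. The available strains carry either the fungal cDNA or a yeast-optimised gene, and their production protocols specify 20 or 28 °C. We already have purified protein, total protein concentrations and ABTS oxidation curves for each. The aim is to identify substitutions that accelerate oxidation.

Substitutions will be evaluated only after all five enzymes have been remade from one coding background, at one temperature, with identical host, induction and purification. Dividing Vmax by total protein counts poorly functioning molecules, so codons and temperature alone may shift apparent kcat severalfold, even in pure samples. We will make three independent preparations each and accept differences only beyond their spread. Existing values will be marked as confounded. Because the supporting evidence concerns one bacterially expressed protease, we will also compare parent laccase from both genes at both temperatures to check its sensitivity.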